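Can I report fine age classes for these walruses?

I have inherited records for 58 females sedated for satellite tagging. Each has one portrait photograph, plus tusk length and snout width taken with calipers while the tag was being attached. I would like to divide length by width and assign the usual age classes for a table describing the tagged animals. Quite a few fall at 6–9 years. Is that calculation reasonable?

Yes, go ahead. These ratios skew young when tusk length is read from a single picture, because an unnoticed tilt makes the tusk look shorter. In that case you would compare many frames or merge classes. Your lengths came from calipers on the animal, so camera angle never entered them. Divide tusk length by snout width, apply the female width thresholds, and report the classes as planned, with no upward adjustment. Label them as estimated ages, since natural variation makes the ratios of neighboring classes overlap.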